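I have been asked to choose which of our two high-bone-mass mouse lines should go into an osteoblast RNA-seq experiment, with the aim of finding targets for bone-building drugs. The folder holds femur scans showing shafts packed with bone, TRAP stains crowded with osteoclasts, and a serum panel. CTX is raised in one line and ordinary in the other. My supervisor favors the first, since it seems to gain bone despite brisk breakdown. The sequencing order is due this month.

The sequencing only makes sense if osteoblasts are responsible, and nothing in this folder shows that. Mice whose osteoclasts hardly work can have more than double the normal CTX, probably because they have so many of them. Could I divide by TRAcP 5b? That is unproven here, and a trafficking fault could suppress TRAP secretion along with resorption.

So I need to test the cells from both lines, including the one with ordinary serum. With those shafts packed, I'll take spleens from about six young mutants and six littermates per line. I'll seed a million splenocytes per well on bone slices in 24-well plates, with 25 ng/ml M-CSF and 50 ng/ml RANKL. For each mouse, I'll divide pit area and medium CTX by the multinucleated TRAP-positive count from parallel wells.

Before looking, I'll fix a margin from wild-type variability. If osteoclasts form but the mutant/wild-type confidence interval falls below it, that line has a resorption defect and is a poor choice. If the interval straddles it, I'll add mice. I'll order sequencing for a line that clears the margin and also shows faster formation by calcein labeling.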